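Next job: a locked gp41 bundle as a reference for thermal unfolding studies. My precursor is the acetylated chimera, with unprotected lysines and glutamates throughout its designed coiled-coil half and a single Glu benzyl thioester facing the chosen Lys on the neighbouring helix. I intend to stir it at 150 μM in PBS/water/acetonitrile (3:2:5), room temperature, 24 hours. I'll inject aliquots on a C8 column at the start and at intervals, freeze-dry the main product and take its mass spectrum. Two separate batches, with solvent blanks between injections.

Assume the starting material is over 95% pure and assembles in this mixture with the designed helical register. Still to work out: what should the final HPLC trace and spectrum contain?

A benzyl thioester is a mild acyl donor. Near neutral pH, lysines are almost entirely protonated, so aminolysis between freely diffusing peptides at 150 μM is very slow, and hydrolysis is slow too. Assembly changes this by holding each thioester against one Lys on the next helix, giving that amine a very high effective concentration. Acyl transfer then forms an isopeptide bond and releases benzyl mercaptan, once at each of the three interfaces.

Could the other lysines compete? A misplaced bridge would have the same mass, so the spectrum would not reveal it. However, a competing amine would need comparable access to the thioester. The other lysines point elsewhere or lie further along the bundle, at roughly 10 Å per heptad. Substantial mislinking would need slipped or poorly folded helices, and this precursor assembles in the designed register. The N-terminus is also capped. I therefore expect the chosen Lys to dominate.

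The starting injection should show one precursor peak, since the noncovalent bundle dissociates on the column. That peak should shrink over the following hours, possibly with singly and doubly bridged intermediates appearing and then fading. At 24 hours, the trace should contain one dominant new peak, with little precursor and at most minor hydrolysed or incompletely bridged material. Released benzyl mercaptan or its disulfide may give additional small-molecule peaks. Both batches should look alike, and the blanks should be clear.

The freeze-dried product should give a mass of **3M − 372.6 Da**, where M is the average mass of the thioester precursor and each of the three departing thiols accounts for 124.2 Da. Electrospray will show a charge-state series that deconvolutes to this value. This is the covalent trimer, locked by three Glu–Lys isopeptide bridges, that I want for the unfolding studies.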